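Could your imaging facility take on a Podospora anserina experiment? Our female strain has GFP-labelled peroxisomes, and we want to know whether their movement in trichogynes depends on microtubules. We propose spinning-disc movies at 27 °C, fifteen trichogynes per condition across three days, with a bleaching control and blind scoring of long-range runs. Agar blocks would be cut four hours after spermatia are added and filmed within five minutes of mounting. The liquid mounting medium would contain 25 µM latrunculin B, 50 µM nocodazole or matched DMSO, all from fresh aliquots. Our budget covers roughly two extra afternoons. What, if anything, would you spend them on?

The movies will register how often GFP-labelled peroxisomes make long runs within five minutes of a block meeting the drug. You want the nocodazole movies to show how peroxisomes behave without microtubules. That requires the drug to reach the trichogyne and dismantle its microtubules before filming.

The measurement itself looks sound. The bleaching control guards against fading being read as lost movement, blind scoring limits bias, and three days provide replication. Matched DMSO covers solvent and mounting effects, while fresh aliquots make degraded stock unlikely. More trichogynes would mainly sharpen the same comparison.

What shows that the microtubules are gone? Nothing in the design does. The drug must cross a fungal wall while the drug-free agar dilutes it, and fungi vary considerably in their sensitivity to nocodazole. Stable bundles may survive a few minutes even at 50 µM, and a few remaining tracks could support long runs.

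If runs stopped, that would be suggestive. If they continued, you could not distinguish microtubule-independent transport from an ineffective treatment. Could latrunculin settle it? An effect would implicate actin, but would say nothing about whether nocodazole worked, and both systems might contribute. Slowed growth in vegetative hyphae would not settle it either, since those are different cells and growth is an indirect readout.

The missing observation is therefore the microtubules themselves, in trichogynes, at the time you intend to film.

We could take this on, and I would spend both afternoons on that observation before collecting the main movies. Use a fluorescent tubulin strain as the female if one is available, or otherwise anti-tubulin staining, with blocks prepared exactly as proposed and DMSO blocks to show that intact arrays are detectable. If nocodazole clears the microtubules by the start of filming, run the experiment as written. If they persist, use the second afternoon to try longer preincubation or benomyl, and adopt the treatment that clears them, with a matching solvent control. If neither does, hold off on that arm, because continued movement would not answer your question.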